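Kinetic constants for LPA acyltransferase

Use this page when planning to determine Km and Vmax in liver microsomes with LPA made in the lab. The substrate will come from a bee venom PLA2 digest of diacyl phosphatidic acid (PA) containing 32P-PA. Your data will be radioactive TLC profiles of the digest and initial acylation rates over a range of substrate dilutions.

A radioactive TLC profile accounts only for lipids that retain the labelled phosphate. Monoglyceride would be absent from it, and free phosphate would have washed out during extraction, so a lone LPA peak demonstrates neither purity nor full conversion to LPA. Digests of fluorescent, ether-linked PA can contain a product with the mobility of monoglyceride. This has not been settled for diacyl PA, so assess the substrate before collecting rates.

1. Prepare two small reactions with unlabelled PA, leaving PLA2 out of one. Match the planned calcium, temperature and time, because the answer must apply to your real preparation.
2. Extract both and load them on a single plate next to a monoglyceride standard. Use the least amount that would matter in the microsomal assay, so that a blank lane has a useful meaning. A fatty acid control would not account for this extra lipid.
3. Run the plate in hexane/diethyl ether/acetic acid, around 60:40:1. This spreads out neutral lipids that would travel together near the front in a phospholipid system.
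4. Stain with primuline, which detects lipids whether or not they contain phosphate. Confirm that you can see the standard above the origin, where PA and LPA remain, and increase the ether if necessary.
5. Set the substrate concentration from the LPA actually recovered. Divide its dpm by the starting PA's decay-corrected dpm per nmol, then by the stock volume. Using PA lost would count any side product as substrate, overstating each concentration and hence the fitted Km.
6. Let the pilot determine the next move. Monoglyceride in both reactions arises without PLA2, so inspect the substrate and handling first. If it appears only with PLA2, isolate the LPA by preparative TLC, check it again by staining and repeat step 5. If it appears in neither, make the dilution series from the measured stock and collect your rates.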